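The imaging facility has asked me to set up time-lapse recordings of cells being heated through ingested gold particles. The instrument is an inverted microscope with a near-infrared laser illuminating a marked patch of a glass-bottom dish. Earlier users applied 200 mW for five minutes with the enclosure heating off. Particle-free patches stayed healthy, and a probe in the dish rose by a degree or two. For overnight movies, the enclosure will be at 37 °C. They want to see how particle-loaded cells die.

Turning on the enclosure is the change that matters most. Damage begins around 41–45 °C, so cells that had about twenty degrees to spare will have only four to eight. The dish probe tells me little about a small illuminated patch, and a thermal dose based on it could look safe while I film damage from the laser alone.

I will assume that 200 mW is now too much and that the limit could be three to five times lower, around 40–70 mW. That factor is only a search guide for these optics.

I will equilibrate particle-free dishes in the enclosure and give them 0, 20, 40, 60, 80 or 100 mW for five minutes, with the spot size fixed. After 24 hours I will count cells and stain for death within the marked patches, comparing them with unlit dishes. A whole-dish metabolic reading would dilute any local loss.

The movies will use a power below the first decline that retains 90% viability over three sessions. I will include untreated, light-only and particle-only dishes, and log the starting temperature and power per beam area.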